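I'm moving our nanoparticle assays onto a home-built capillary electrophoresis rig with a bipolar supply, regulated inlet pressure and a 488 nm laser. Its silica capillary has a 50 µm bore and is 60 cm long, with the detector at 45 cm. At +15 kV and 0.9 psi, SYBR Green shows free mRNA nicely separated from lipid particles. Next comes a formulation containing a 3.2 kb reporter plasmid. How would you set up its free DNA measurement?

Expect your present settings to merge free plasmid with the stained particles. Their mobilities are similar, and success with mRNA does not carry over to DNA on your rig either.

Apply a dynamic neutral coating to suppress electroosmosis, then switch the supply to negative polarity. That combination should bring plasmid through well in front. The usual starting point is −10 kV and 0.6 psi across 40 cm. To preserve both field and pressure gradient across 60 cm, try **−15 kV and 0.9 psi forward**. Use 25 mM Tris at pH 8.0 with 1:10,000 dye, and collect emission at 520 nm.

This scaling is calculated and needs testing. Confirm that the front peak tracks plasmid additions, and vary voltage relative to pressure if separation is weak.

Then open an aliquot with propanol for ten minutes before staining, titrating within 10–50% until release levels off. Measure the front peak in opened and untouched aliquots against matrix-matched standards, because shielding makes particle fluorescence unreliable for quantification. After dilution corrections, the untouched concentration divided by the opened concentration gives the free fraction.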